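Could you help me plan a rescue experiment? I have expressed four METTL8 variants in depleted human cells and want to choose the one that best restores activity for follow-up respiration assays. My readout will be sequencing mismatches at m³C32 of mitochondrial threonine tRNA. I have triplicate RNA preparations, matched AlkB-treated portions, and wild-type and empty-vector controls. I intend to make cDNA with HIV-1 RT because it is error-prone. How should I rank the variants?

Your ranking depends on reads that cross m³C and record it, so first switch to ProtoScript II. Low general fidelity does not ensure bypass, and this M-MuLV derivative tends to stall less there than HIV-1 RT while miscopying strongly. Run it in its supplied buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for one hour, then 35 °C for 16 hours. Evidence across buffers and sequences is thin, so verify bypass on synthetic m³C RNA. Then rank variants by their AlkB-sensitive non-C fraction at position 32, relative to your controls.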